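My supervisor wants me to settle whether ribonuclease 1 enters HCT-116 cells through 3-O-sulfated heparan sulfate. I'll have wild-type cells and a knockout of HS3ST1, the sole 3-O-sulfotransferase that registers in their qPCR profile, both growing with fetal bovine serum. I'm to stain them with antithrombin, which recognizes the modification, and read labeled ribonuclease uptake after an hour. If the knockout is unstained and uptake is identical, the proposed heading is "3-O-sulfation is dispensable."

That heading needs cells without the modification, and these won't qualify on staining. Knocking out HS3ST1 in HCT-116 eliminates the antithrombin signal, yet most of the 3-O-sulfated heparan sulfate seen by mass spectrometry is still there. I can't say whether it sits on the surface or helps anything enter, so equal uptake would leave my supervisor's question open.

I need liquid chromatography-tandem mass spectrometry on three samples: wild type, knockout and medium that has never met cells.

First I'll give about four million cells pronase E at 10 mg per g protein and hold them at 55 °C for 24 hours. After 10 minutes at 100 °C and a spin, I'll put a recovery standard into the supernatant, purify it by DEAE anion exchange and desalt it. The medium gets the same handling.

Next come carbon-13-labeled 3-O-sulfated standards. I want several structures, since I can only speak for those I include. I'll digest in 100 μL with 1.25 μL heparinase I and 2.5 μL heparinase II, both 1.2 U/ml stocks, at 37 °C for 5 hours. Then I'll add carbon-13-labeled disaccharide standards, tag with 2-aminoacridone, and quantify the disaccharides and 3-O-sulfated tetrasaccharides against their standards.

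How will I read it? Peaks in the medium mean finding their source and repeating, and I'd try washed or serum-free cells first. Clean medium with peaks remaining in the knockout lets me name just the structures that dropped. Peaks confined to wild type, with good recovery, let me say the measured panel is depleted.

Should uptake fall after all, I'll compare active enzyme, inactive enzyme and mock transfection. Rescue by the active form alone would implicate its products whatever else remains.

I'll order the standards now. If uptake is equal, my working heading will be "Ribonuclease 1 uptake does not require HS3ST1 products."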